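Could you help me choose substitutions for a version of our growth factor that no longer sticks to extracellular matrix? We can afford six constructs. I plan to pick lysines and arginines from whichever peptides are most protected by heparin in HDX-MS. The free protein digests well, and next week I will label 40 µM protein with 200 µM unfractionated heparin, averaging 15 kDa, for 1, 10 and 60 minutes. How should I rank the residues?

Change the mixture first, or you may have nothing to rank. A long chain can collect several proteins and may aggregate them. Even equimolar heparin can protect the whole sequence and make peptides vanish, sending your substitutions to the wrong places.

1. Begin with five proteins per chain. Heparin in mg/mL equals protein µM × chain kDa / (1000 × ratio), so you need 0.12 mg/mL. Also prepare 2:1 (0.30 mg/mL) and heparin-free samples.
2. Verify binding by size exclusion in your labeling buffer.
3. Add a time point of 30 seconds or less, since localized protection may fade later.
4. Compare deuterated samples for coverage, uptake and split envelopes. Keep the least heparin that protects locally and reproducibly, lowering it if everything is protected and raising it gradually if nothing is.

Rank highest the basic residues in regions that respond first, strengthen with more heparin and lie on a positive surface patch. Your mutants will then test those assignments. Experience with this ratio varies between laboratories, so check it on your growth factor before ordering constructs.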